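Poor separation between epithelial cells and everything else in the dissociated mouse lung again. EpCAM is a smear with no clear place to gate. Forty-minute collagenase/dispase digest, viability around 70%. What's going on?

I'd suspect dead cells and debris first, since at 70% viability they can fill the gap through nonspecific binding and autofluorescence.

- Gate live singlets, then exclude CD45 and CD31 cells, which also removes autofluorescent macrophages. Use Fc block and titrated EpCAM in APC or another bright channel.
- Overdigestion may be reducing viability and signal. Compare 25 with 40 minutes, include DNase I at about 0.1 mg/mL, and triturate gently. Instilling dispase through the trachea improves epithelial release.
- Some spread is real, because airway cells are generally brighter than alveolar cells.

Regate your existing data first if it includes those markers. If the smear remains, run an EpCAM fluorescence-minus-one control: a broad control indicates background, while a tight one suggests trying the shorter digest. Failing that, plot EpCAM against MHC II to resolve type 2 cells.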